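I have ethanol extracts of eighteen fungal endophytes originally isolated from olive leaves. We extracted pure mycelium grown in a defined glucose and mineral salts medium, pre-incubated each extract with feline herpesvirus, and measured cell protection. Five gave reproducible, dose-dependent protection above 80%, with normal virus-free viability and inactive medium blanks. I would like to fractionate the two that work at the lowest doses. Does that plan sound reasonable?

A quick ranking can mistake pigment for a promising lead when extracts come from green tissue, because traces of the chlorophyll product pheophorbide A may explain all their protection against enveloped viruses. Reports differ between labs, so check that against the pure compound if you ever extract the leaves themselves. Your material, however, is fungus grown on glucose and salts. Neither the organism nor the medium supplies chlorophyll, leaving no such contribution to subtract. Go ahead with your two most potent extracts, following protection and virus-free viability through each separation.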